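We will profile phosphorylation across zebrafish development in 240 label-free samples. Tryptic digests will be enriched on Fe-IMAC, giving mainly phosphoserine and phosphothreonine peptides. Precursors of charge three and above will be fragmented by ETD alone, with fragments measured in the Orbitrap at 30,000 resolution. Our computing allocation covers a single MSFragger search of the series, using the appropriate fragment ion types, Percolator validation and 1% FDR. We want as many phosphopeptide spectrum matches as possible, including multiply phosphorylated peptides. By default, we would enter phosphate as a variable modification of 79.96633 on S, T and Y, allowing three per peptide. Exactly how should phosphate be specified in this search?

I have one search, so I need the phosphate model to match the fragments. A variable modification assumes that the phosphate stays on its residue during fragmentation, that the resulting ions carry the full added mass, and that three sites per peptide covers most of the sample.

Retention is the assumption I should press hardest. Phosphoserine and phosphothreonine readily lose phosphoric acid, 97.9769 Da, when vibrationally activated. If that happened extensively here, many predicted fragments would be missing, and a labile mass-offset search could recover spectra that the default scores poorly. But that requires collisional heating, as in CID, HCD or the supplemental activation of EThcD. These spectra come from ETD alone, which cleaves the backbone N–Cα bond to give c and z-radical ions while largely preserving phosphate. Measuring them in the Orbitrap does not change that chemistry. Neutral-loss fragments would mostly add chances for random matches.

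Could mass offsets still help with multiply phosphorylated peptides? An offset of two or three phosphates is treated as one lump, so it represents poorly the fragments lying between separate sites. Variable modifications predict those intermediate masses correctly. Phosphate can reduce charge and leave ETD products undissociated, but selecting charge three and above mitigates this, and no search setting can restore fragments that never formed.

Allowing four or more phosphates would expand the search considerably for a small population that tends to ionise and fragment poorly. Dropping tyrosine would save some search space but forfeit real matches, and high-resolution fragments make its inclusion affordable.

I see little risk that the default sacrifices an appreciable number of matches. I would specify phosphate as a variable modification of +79.96633 on S, T and Y, up to three per peptide, searching c and z ions with labile mode off and no phosphate mass offsets or neutral losses.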